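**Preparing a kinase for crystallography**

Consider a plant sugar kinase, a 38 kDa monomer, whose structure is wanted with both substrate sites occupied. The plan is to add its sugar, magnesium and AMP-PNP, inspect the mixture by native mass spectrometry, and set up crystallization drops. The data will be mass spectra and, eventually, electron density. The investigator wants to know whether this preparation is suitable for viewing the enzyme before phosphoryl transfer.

AMP-PNP is a standard choice for this purpose. It resembles ATP but resists transfer of the terminal phosphate, allowing nucleotide and sugar to occupy the enzyme together.

Extra care is needed when an analogue is used to judge the assembly of a multisubunit ring. Reconstituted Acetobacterium woodii F₁-ATPase gives complete rings in native spectra with ATP, ADP or ATPγS, but nothing above α₂β₂γε with AMP-PNP. The cause is unknown and results differ among laboratories, so anyone rebuilding F₁ should check each analogue beside wild type with ATP. This kinase, however, is a monomer. It has no ring whose completion could be misread, and the ordinary procedure applies.

1. Calculate the protein's mass, including any tag, and the masses expected with nucleotide, magnesium and sugar bound. AMP-PNP adds about 506 Da.

2. Exchange a portion of the protein into a volatile buffer, such as ammonium acetate, and record a reference spectrum under gentle conditions.

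3. Add fresh AMP-PNP, magnesium and sugar, and record another spectrum at the same settings. Look for the predicted shifts, bearing in mind that weakly bound ligands can be lost in the instrument.

4. Set up crystallization drops with all three additives. Keep them in the cryoprotectant as well, so that they do not wash out.

5. Collect diffraction data and inspect the difference density before modelling the ligands. Build the terminal phosphate only where the density supports it.

Substituting ADP would remove the very phosphate that the investigator wishes to see, while ATP would allow the reaction to proceed. A panel of nucleotides to test assembly would answer no question posed by this protein. Proceed with AMP-PNP as planned.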